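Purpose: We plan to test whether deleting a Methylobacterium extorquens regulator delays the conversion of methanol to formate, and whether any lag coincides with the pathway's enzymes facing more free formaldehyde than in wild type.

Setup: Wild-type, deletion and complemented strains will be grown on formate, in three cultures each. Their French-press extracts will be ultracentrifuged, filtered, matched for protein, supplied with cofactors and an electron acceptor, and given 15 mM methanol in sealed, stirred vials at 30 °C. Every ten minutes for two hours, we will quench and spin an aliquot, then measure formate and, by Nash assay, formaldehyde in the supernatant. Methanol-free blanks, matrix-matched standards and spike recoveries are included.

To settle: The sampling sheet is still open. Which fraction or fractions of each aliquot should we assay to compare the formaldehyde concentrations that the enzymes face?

Our extracts will have been pressed, ultracentrifuged and filtered before they see methanol, so periplasmic methanol dehydrogenase and the cytoplasmic enzymes will share one stirred solution. There is no cell interior left in which formaldehyde could build up unseen. It diffuses a micron in under a millisecond, much faster than an enzyme turns over, so we expect no appreciable local pockets either. The pellet from each quenched aliquot will be essentially precipitated protein, and anything bound to it was not free.

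The harder issue is that quenching and Nash colour development can release reversibly bound formaldehyde. Whether that matters depends on how much the binding partners can hold. If just 1% of our 15 mM methanol accumulates as formaldehyde, we will have 150 µM, comfortably measurable. Native pterin carriers, diluted tens of times from the cell, should hold perhaps a few to twenty micromolar. Protein at a few mg/ml supplies a millimolar or so of lysines, but these are mostly protonated and bind weakly, while accessible protein thiols might take up around a tenth of the formaldehyde. With protein matched, that share should be similar across strains. These pools could blur a very small difference but are unlikely to create a substantial one.

Our own additions could be larger. Millimolar glutathione, dithiothreitol or tetrahydrofolate, or a Tris buffer, could bind much of the formaldehyde. Assaying an ultrafiltrate would not help, because those small adducts pass through the membrane too. Ordinary background colour and handling losses are already covered by our blanks, standards and spikes, and loss to the headspace should be negligible because dissolved formaldehyde is almost entirely hydrated.

We will therefore put only the quenched supernatant on the sampling sheet, measuring formaldehyde and formate from the same aliquot at each time. Our one precaution is to check the reaction recipe beforehand, keeping added formaldehyde binders well below the concentrations we want to compare. On that basis, we are fairly confident that the supernatant will track what the enzymes face in these extracts, and that a pellet or whole-aliquot assay would add nothing useful.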